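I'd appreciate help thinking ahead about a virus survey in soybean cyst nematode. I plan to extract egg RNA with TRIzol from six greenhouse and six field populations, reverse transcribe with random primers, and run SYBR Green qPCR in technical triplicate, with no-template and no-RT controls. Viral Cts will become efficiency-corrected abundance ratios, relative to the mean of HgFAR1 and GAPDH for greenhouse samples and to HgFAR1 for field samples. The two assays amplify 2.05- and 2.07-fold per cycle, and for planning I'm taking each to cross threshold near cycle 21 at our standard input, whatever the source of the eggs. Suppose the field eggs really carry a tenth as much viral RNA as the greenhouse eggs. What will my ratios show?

Let's start in the egg, with one unit of viral RNA in the field samples for every ten in the greenhouse samples. TRIzol extraction leaves some RNA behind in unbroken eggs and at the interphase, but we lose viral and host RNA broadly together. Random priming then copies both, so differences in recovery and general inhibition largely cancel on normalisation. Genomic DNA could add to the reference signal, but our no-RT controls will reveal that.

The step where the groups part company is the denominator. If GAPDH and HgFAR1 gave very different baselines, including GAPDH for only one group would manufacture a difference. So we put in the numbers. At cycle 21, the efficiency-corrected quantities differ by (2.07/2.05) raised to the power 21, which is about 1.23. Their mean differs from HgFAR1 alone by only about 10%. To erase a tenfold difference through a geometric mean, we would need the references to differ about a hundredfold, or six to seven cycles. We have both near cycle 21 regardless of egg source, so we are nowhere close.

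We should therefore see field ratios about a tenth of the greenhouse ratios, with viral Cts roughly 3.3 cycles later. If HgFAR1 is the 2.05 assay, the arithmetic gives about 0.09, and if the efficiencies are the other way round, about 0.11. That offset is small beside ordinary qPCR variation. We can remove it by also calculating both groups against HgFAR1 alone, but the roughly tenfold difference will stand.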